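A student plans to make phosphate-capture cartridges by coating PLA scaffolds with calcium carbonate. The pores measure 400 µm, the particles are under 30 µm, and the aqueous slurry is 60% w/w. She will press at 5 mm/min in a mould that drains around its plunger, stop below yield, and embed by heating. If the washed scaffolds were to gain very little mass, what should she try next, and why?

Model answer: The applied pressure can do two things, moving the whole suspension or separating its liquid from its solids. Prolonged pressing gives separation more opportunity, and the concentrated residue may bear load without flowing.

In her mould, water probably slips past the plunger before much slurry enters the scaffold. Low uptake would tempt her to grind the powder or press harder. Yet the particles already fit easily, and loading past yield would deform the struts.

She should change speed first, because this slurry infiltrates poorly at 1–5 mm/min and much better at 100–200 mm/min under the same peak force. After checking overshoot on a spare, she should repeat the run at about 150 mm/min, straight to the original force, with slurry and heating unchanged. She should then look for mineral inside a cut scaffold and a gain of roughly 6–8% of final mass.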